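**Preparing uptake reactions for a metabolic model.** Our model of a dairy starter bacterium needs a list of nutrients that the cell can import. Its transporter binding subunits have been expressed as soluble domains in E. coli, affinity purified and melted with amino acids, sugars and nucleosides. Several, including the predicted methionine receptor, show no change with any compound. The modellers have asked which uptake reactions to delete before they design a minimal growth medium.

The natural first move is to delete every reaction lacking a shift. That risks removing real transporters, because subunits can remain loaded with host metabolites and appear inert.

1. Keep these reactions provisionally. A true ligand can give nothing at millimolar concentration, whatever equilibrium arguments suggest, yet give about 10 °C after stripping.
2. Put each silent subunit through four rounds of dialysis with brisk agitation. Rebinding makes one round unreliable.
3. Repeat the original plate with 20–40 µM protein and 1–2 mM compounds. This is the decisive step, as the right nutrient may already be on it.
4. Treat persistent negatives with 6 M guanidine hydrochloride to release stubborn ligand. Refold over two dialyses, filter, confirm cooperative melting and retest.
5. Verify shifts from about 2 °C upward by titration calorimetry, because stabilisation alone does not establish affinity.
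6. Report remaining negatives as unassigned. Untested ligands, continued occupancy and misfolding are all still possible. The frequency of carryover is not established, so check occupancy by mass spectrometry where a deletion would alter the medium.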